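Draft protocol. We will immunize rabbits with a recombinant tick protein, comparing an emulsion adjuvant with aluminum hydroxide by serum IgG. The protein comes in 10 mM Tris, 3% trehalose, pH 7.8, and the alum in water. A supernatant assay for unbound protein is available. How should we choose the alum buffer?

Comments. That assay invites choosing by a first step when the result depends on later ones, which can fail unseen. In gene editing, a reporter with its own promoter can light up cells that make almost no corrective protein.

Likewise, well-loaded alum could immunize weakly and flatter the emulsion. With influenza stem protein in mice, low-salt alum binds well but works worse than salted alum. For your protein this is only a suspicion, so test it.

1. Prepare your buffer with and without 140 mM NaCl, reckoned after adding alum.
2. Recheck adsorption and epitopes in both.
3. Immunize at fixed aluminum, with three antigen doses spanning a hundredfold range.
4. Choose the benchmark by antibody response.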